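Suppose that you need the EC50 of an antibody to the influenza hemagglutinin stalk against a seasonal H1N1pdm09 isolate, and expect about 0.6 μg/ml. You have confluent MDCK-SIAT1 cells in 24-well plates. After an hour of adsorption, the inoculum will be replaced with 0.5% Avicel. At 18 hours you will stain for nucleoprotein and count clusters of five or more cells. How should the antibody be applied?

Begin with what is being counted. A cluster is the product of two events in succession, entry into one cell and spread to its neighbors. When a signal needs several stages, an inhibitor can suppress it at any of them, and supplying the inhibitor for the first alone misses whatever it could do later.

Stalk antibodies block fusion, so it is natural to mix them with virus and let them leave with the inoculum. Any infection that gets through would then spread unopposed, and a potent antibody could be judged weak. The later action probably comes from binding to newly made hemagglutinin on infected cells.

In this kind of assay, a stalk antibody's potency can depend mainly on its presence in the overlay. Leaving it out can raise the EC50 about tenfold, while skipping preincubation can make almost no difference. This is established for only one antibody, so begin with exposure throughout.

Prepare eight threefold dilutions from 30 to 0.014 μg/ml. Preincubate them with enough virus for 30 to 60 foci per untreated well, adsorb at 37°C, and add overlay containing the same final antibody concentrations. Run an overlay-only series alongside, both at least in triplicate. If the EC50s agree within replicate variation, drop the preincubation and keep the antibody in the overlay.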